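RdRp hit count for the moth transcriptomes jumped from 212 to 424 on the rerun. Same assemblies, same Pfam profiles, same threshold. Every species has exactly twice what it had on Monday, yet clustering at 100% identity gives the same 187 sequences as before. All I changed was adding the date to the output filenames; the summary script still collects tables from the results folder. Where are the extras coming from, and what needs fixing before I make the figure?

Your script is almost certainly counting both Monday's tables and the new ones. Adding the date stopped the rerun from overwriting the old files, so every hit appears twice, while clustering collapses the copies. List the results folder and you should see two tables per species.

Move Monday's tables outside that folder and rerun just the summary, which should give 212 hits and 187 unique sequences. From now on, give each run its own directory and have the script stop if it finds a species twice.

For the figure, decide whether you're counting hits or sequences. One protein can match several profiles, so I'd count unique sequences within each species. Those may total more than 187 if species share identical sequences.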